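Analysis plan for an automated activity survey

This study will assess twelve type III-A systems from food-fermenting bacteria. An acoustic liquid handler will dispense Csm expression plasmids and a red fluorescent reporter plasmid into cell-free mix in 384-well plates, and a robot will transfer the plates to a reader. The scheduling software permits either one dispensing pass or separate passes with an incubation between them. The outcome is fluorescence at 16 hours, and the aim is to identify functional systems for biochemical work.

The primary analysis will use only wells that receive all plasmids in a single pass and go directly to reading at 29°C. Although an effector-only incubation enhances repression by Cascade, it can eliminate repression by Csm and would risk false negatives throughout the survey.

Every system must be represented by several guides against early regions of the reporter mRNA, with no pairing between target flank and crRNA tag. Failure at a late site will not count against a system, since active complexes can fail there.

We will calculate (targeting − blank)/(nontargeting − blank) from mix-only wells and each system's own nontargeting guide. Duplicate wells will be averaged, and conditions will be compared by Welch's t-test over three independently prepared plates. Template-strand controls are expected to be close to one.

Systems without repression will be classed as undetermined and retested at new early sites. Because the timing and position rules are not established across diverse systems, two-pass dispensing may be adopted later, but only where a working guide supports it in a separately normalized comparison of both schedules.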